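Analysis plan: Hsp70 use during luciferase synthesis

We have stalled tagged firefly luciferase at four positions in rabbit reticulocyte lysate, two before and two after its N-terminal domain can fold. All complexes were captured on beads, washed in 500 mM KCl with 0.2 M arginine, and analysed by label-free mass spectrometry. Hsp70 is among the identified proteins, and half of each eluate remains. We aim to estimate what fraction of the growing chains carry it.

We will assign Hsp70 to a binding partner before reporting a bound fraction. Calling the recovered amount a minimum assumes that washing only removes chaperone. This wash may also detach the 40S subunit, loosening ribosomal segments that Hsp70 can grip.

Each protein's iBAQ abundance will be divided by the large-subunit mean. Luciferase should come out near one. Low small-subunit values, accompanied by the free-60S binder eIF6, will indicate an uncovered interface. We will then plot Hsp70 and eIF6 across the four stall positions, since binding to luciferase should generally change with folding.

The deciding measurement will be crosslinking mass spectrometry. Remaining eluates will be exchanged into arginine-free HEPES with 100 mM KCl and magnesium, then treated with 1 mM DSBU for one hour at 25 °C. The search will cover luciferase, all ribosomal proteins and co-purifying factors. Luciferase links to uL29 will show that the chain is detectable.

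Varying occupancy with Hsp70–luciferase links will count as support for engagement. Flat occupancy with exclusively ribosomal links will be reported as probable background, leaving engagement before washing unresolved. The mechanism is inferred from limited human evidence, so these checks must establish whether it applies in rabbit.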